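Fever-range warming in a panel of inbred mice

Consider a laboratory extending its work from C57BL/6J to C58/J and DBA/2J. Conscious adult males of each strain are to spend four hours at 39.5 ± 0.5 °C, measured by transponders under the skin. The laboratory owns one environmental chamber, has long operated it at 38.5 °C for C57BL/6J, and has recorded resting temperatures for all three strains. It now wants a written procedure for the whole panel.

Equal treatment in this experiment means equal body temperature, which may require chamber settings some 5 °C apart. C57BL/6J mice reach the target about one degree above the surrounding air. C58/J mice reach it about six degrees above, in a chamber at 33.5 °C, and at 38.5 °C they rise past 40 °C. Neither a shared setting nor a slight reduction is therefore safe to assume. Resting values also mislead, since C58/J is the cooler of the two before heating.

The governing rule is to approach each new strain's setting from several degrees below the established one. Here, both C58/J and the uncalibrated DBA/2J should begin around 33.5 °C, in separate runs.

Two or three pilot animals per strain receive transponders at least three days in advance. They are read every five minutes until stable, then at intervals of twenty minutes or less. The operator raises the chamber by 0.5–1 °C only after body temperature has stopped climbing short of target, and lowers it as the hottest animal approaches 40 °C. A mouse that shows distress or reaches 40.5 °C is removed and cooled. These precautionary limits should be agreed with a veterinarian. A setting qualifies when all individual traces remain in range for an entire session, and it is reported with that strain's results.

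Humidity is held near 30%. Heated animals and unheated controls alike receive 0.5 ml of saline at zero, two and four hours. Rebound hypothermia is guarded against by descending through 32 °C, 28 °C, 23 °C and room temperature, allowing twenty minutes at each. Behavioural work begins after baseline temperature is restored and the brief spell of grooming has ended.

The quoted settings have a narrow basis in young adult males and should be verified after any change of chamber, humidity, sex or age. They refer to subcutaneous temperature, which deeper tissues may exceed, and do not apply under anaesthesia or with contact heating.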